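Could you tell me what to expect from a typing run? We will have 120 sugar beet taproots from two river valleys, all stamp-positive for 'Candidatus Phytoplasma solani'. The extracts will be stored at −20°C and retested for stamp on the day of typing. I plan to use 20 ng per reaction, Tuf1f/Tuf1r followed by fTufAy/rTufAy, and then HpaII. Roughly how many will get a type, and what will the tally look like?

Freezer damage is the usual concern, but your same-day stamp test will show whether amplifiable phytoplasma DNA remains.

I would look harder at the assumption that whatever one test detects, another can classify. Success with one target doesn't guarantee success with a second, so confirmed cases can go missing between the two. Those that get through can still be misnamed, if the readout has fewer patterns than there are types.

For your beets, be prepared for only about 65 to 70 usable products. That figure rests on evidence from one region, and the reason for the failures is unknown. Your tally will also show no tuf-d, however much is there, because HpaII leaves it among the tuf-b. Tuf-d can be the majority type in sugar beet, so the overcount of tuf-b could be large.

You can expect to type nearly all the roots if you order a second primer system and TaiI now. Wherever the band of about 940 bp is absent or very weak, amplify the original extract with fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. Set up two digests of each product, HpaII at 37°C and TaiI at 65°C, and resolve them on 8% polyacrylamide. The two systems give products of different lengths, so run tuf-a, tuf-b and tuf-d references for each.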